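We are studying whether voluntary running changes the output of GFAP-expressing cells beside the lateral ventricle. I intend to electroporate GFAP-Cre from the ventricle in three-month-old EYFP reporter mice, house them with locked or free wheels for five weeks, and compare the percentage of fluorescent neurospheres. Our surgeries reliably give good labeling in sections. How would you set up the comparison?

Most people would electroporate and wait, but that leaves essentially no labeled spheres at baseline. Despite the GFAP promoter, the plasmid mainly marks ependymal-layer cells, which yield only short-lived clusters of 5-10 cells.

Use GFAP-CreERT2 reporter mice and give tamoxifen before assigning wheels, remembering that deeper astrocytes also recombine. Count only spheres above a predetermined diameter, and verify positives by passaging. Because evidence on electroporation is limited, you can pilot about three mice per method, but size the running experiment from the yield of full-sized labeled spheres.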